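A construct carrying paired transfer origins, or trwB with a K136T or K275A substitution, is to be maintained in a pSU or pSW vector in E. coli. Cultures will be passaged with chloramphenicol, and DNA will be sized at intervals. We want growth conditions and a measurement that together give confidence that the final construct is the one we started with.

Select at 10 µg/ml chloramphenicol from the beginning, and measure the backbone separately from the insert. Both rules follow from how the bands arise.

Let the backbone length be B and the insert length be I, in kilobases. An intact molecule cut at the insert boundaries gives B and I. In these constructs, host IS10 can enter 53 bp upstream of cat. Provided the enzymes do not cut within IS10, that molecule gives B + 1.3 and I.

Now let a fraction f of the molecules carry IS10. The digest contains normal backbone in molar proportion 1 − f, enlarged backbone in proportion f, and the same insert from every molecule. No measurement of the insert alone can therefore reveal f.

The value of f rises when new insertions occur or when their carriers outgrow other cells. Chloramphenicol drives it upward. Whether the drug only favors carriers or also provokes transposition is unresolved, but lowering the dose helps in both cases. A plasmid that enlarges at 40 µg/ml can remain stable for about a week of daily passage at 10 µg/ml, whereas 25 µg/ml still allows insertion.

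The procedure follows directly.

1. Reserve starting DNA to define B and I.
2. Make every plate and broth 10 µg/ml, to keep f small.
3. Digest each variant beside its reference, initially and after passage. For pSU19, look for a shift from 2.3 kb to around 3.5 kb.
4. For chromosomal pSW23 integrants, amplify across the cat promoter instead. About two thirds carry IS10 even at the low dose, so obtaining n unaffected clones takes about 3n candidates on average.
5. Sequence upstream of cat to identify any enlargement.
6. Where IS10 is found, first try restarting from an unaffected clone at 10 µg/ml.

Continue with the clones in which both B and I are unchanged.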